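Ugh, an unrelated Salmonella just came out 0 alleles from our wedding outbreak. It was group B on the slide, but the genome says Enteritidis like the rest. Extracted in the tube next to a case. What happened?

Most likely you sequenced the neighbouring case twice, through a wrong pick, double transfer or labelling slip. Enteritidis is group D (O:9), so that genome doesn't fit a group B (O:4) isolate. Keep it off the outbreak list for now.

Check the neighbour's genome first. If it predicts a group B serovar, you have a straight swap. If both are Enteritidis, duplication or heavy carryover into a poor extraction is likelier, so look for low DNA yield, mixed bases and minority group B reads. Clean reads won't exclude duplication. Check the sample sheet and indexes too.

Today, restreak from the original stock. Tomorrow, test several colonies with O:4 and O:9 antisera and a saline control. If they're all group B, extract one separately with a blank and make a fresh library, since rerunning the old DNA may just repeat the error. If you find both groups, purify and sequence each.

If they're all group D, the original slide result or the stock label was wrong. Should a fresh isolate from the specimen still match, ask the epidemiologists to revisit exposures, as it could be a real case sharing the wedding's food supplier.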